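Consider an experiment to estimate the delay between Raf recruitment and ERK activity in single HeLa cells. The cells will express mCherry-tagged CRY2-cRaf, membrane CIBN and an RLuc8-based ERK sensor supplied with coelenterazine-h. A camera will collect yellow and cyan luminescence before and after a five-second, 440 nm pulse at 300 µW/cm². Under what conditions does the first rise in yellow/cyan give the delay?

Write the ratio as R = Y/C. Let signaling multiply it by s, and let illumination directly multiply yellow by y and cyan by c. Then

R(after)/R(before) = s × y/c.

The measured change equals s only when y/c = 1. Equal dimming of both channels would therefore cancel.

The planned pulse delivers 300 µW/cm² × 5 s = 1.5 mJ/cm². At 440 nm, this dose lowers cyan and raises R even without CRY2, possibly because illuminated coelenterazine-h transiently modifies RLuc8. Thus y/c exceeds 1. Luminescence returns within two minutes, but by then the onset has been obscured.

We need light that drives s alone. A 490 nm band excluding 440 nm activates CRY2 without the disturbance, and 100 ms at 55 µW/cm² is a workable starting dose.

To measure y/c, set s to 1 by omitting CRY2. Pulse these cells in substrate, tracking both channels and R from baseline to three minutes afterward. Separately, verify mCherry translocation in cells with the switch. Estimate the delay using the 490 nm pulse that gives translocation with y/c = 1.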